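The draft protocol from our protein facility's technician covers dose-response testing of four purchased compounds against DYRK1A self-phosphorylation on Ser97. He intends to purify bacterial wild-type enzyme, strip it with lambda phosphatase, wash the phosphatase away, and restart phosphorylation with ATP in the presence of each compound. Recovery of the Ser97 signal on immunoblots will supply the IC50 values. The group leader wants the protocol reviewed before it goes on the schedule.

Stripping and restarting suits a kinase that readily rephosphorylates the site, but mature DYRK1A does not put Ser97 phosphate back. That modification is made as the protein folds. His vehicle samples would show essentially no recovery, leaving nothing to inhibit. Growing wild type in the cold is no solution either, as it gives a lower baseline that still fails to rise with ATP.

What works is cold expression combined with an acidic residue at position 319. The probable explanation is that this residue stands in for a prerequisite phosphotyrosine.

He should build Y319E, although Y319D also responds, with GST at the N terminus and Twin-Strep at the C terminus. Tyr321 must stay, because making it acidic aggregates the protein. Expression is from a cold-shock vector in Rosetta(DE3)pLysS, at 6 °C for 24 hours with 1 mM IPTG. This provides the low baseline he wanted from the phosphatase. After Strep-Tactin purification, he should capture the kinase on glutathione beads and assay it there.

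Each tube takes 0.5 pmol of kinase in 100 µl of buffer containing 5 mM MOPS pH 7.2, 5 mM MgCl₂, 2.5 mM β-glycerophosphate, 2 mM TCEP, 1 mM EGTA and 0.4 mM EDTA. All incubations are at 37 °C. Compound goes in first, at 1% DMSO, for half an hour. BSA follows at 0.1 mg/ml for a second half hour, and then 100 µM ATP for two hours. Every series needs a vehicle tube and one lacking ATP.

After elution with SDS-urea buffer, he should probe for p-Ser97, phosphotyrosine and total kinase. Remaining activity is (compound − no ATP)/(vehicle − no ATP), and a four-parameter logistic fit gives a provisional IC50. Comparing this with the tyrosine blot and a peptide assay helps distinguish folding-selective compounds from conventional ones.

Schedule this version, followed by a confirmation in which cells receive each active compound before wild-type DYRK1A is induced.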